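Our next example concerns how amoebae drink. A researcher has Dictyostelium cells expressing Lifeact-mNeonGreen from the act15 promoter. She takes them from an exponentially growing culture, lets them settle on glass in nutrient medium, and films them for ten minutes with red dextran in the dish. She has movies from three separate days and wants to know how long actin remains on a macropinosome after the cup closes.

You may remember that tag order can matter in this organism. When mNeonGreen has nothing attached to its C-terminus, much of its fluorescence can be gone by the time cells have built a slug. For that stage, we put mNeonGreen ahead of its partner, or use Achilles if the fluorophore has to be last or unfused. Not every lab sees the effect, so anyone imaging development should check how much brightness survives against a matched Achilles control.

Now look at her cells. They come from a growing culture and stay in nutrient medium. They never enter development, and Lifeact works in either orientation during growth. Her construct is suitable, and she can analyze the movies she has.

First, she subtracts the background from each channel. Second, she finds cups that close during the recording, using the trapped dextran to identify each new vesicle, and calls the closure frame time zero. Third, she follows the vesicle in red and measures green intensity in a ring around it. Fourth, she divides that intensity by the nearby cytoplasmic signal in the same frame, which helps account for expression differences and ordinary bleaching.

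Fifth, she picks one definition of coat loss and applies it throughout, such as the moment when enrichment above cytoplasm has fallen to half its value at closure. The time to that moment is her lifetime. If a vesicle leaves focus or the movie ends first, she records the observation as censored, since discarding it would favor short events. Finally, she estimates a median lifetime for each day, allowing for censoring, and reports the variation between days.

She has no reason to reclone or to make slugs. A reporter needs to work at the stage you are studying, and hers does.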